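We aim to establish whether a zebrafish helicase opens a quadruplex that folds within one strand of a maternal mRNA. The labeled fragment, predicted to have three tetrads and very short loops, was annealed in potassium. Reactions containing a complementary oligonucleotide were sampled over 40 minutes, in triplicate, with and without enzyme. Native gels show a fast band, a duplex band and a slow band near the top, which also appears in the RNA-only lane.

The slow band appears without protein, so it cannot be an enzyme complex and may be an intermolecular quadruplex. Dismantling that form could produce all the duplex while the tight, short-looped fold survives. Our conclusion will therefore rest on the fast band.

We will verify identities with folded RNA, a duplex marker and a lithium anneal, expecting lithium to deplete the slow species. In every lane, each band will be divided by total RNA signal, and all fractions will be graphed over time. Intramolecular unfolding will equal one minus the ratio of the fast band's current fraction to its initial fraction.

We will attribute unfolding to the helicase only if this loss exceeds the enzyme-free loss across replicates. Any decaying fraction will be fitted to c + A·exp(−kt), reported with its starting share, and compared with duplex growth.

Should the fast fraction hold steady, we will report no detectable intramolecular unfolding and test the enzyme on a two-tetrad RNA. Such selectivity is only thinly documented, so we assume neither outcome.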